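When does a mutant tell me about the piece I removed? In enhancer reporters, losing a binding site can silence expression, making its factor look like an activator. Sometimes that factor was only blocking a repressor, and expression returns once the repressor's sites are mutated too.

My reading on truncations raises a similar doubt. Cutting partway into a protein region can kill activity that partly returns when the whole region is removed, possibly because the stump obstructs the remainder. In both, the phenotype comes from what stays behind.

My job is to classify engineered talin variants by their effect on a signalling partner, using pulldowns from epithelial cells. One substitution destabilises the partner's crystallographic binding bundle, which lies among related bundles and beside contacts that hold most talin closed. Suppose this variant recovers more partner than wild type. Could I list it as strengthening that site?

Again I'd be crediting the altered piece, when damage to it can free activity elsewhere. The closed fold would be my blocker, and the related bundles the things released. I could record a broken site as an improved one.

So no. Wild type may be a masked baseline, and destabilising a true site can increase recovery, probably because newly exposed sites more than compensate. Complete deletion won't restore a simple reading, since it can increase binding too. I'll test short fragments instead: the bundle with and without the substitution, other candidate bundles, and a predicted non-binder. If other bundles bind, I'll infer additional sites and keep the crystal structure.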